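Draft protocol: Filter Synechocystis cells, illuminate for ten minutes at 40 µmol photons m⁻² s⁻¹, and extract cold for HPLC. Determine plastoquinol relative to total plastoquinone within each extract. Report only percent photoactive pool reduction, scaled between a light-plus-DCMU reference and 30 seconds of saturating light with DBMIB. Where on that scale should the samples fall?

Comments: Uneven filter loading is a natural concern, but it cancels in a ratio taken within one extract.

The unequal exposure times matter more. An endpoint obtained quickly may omit a sluggish part of the system that a prolonged treatment reaches.

Any plastoquinone outside this cyanobacterium's rapidly reducible pool could act that way, inflating the apparent reduction of the photoactive pool. No value can safely be predicted, nor even that it will fit the scale.

In Chlamydomonas, five minutes of moderate light can reduce two-thirds or so of the total, overtaking the DBMIB-confirmed reference at about half, probably through exchange with stores. Whether Synechocystis also outruns its reference needs checking.

1. Sample the treatment at 30 seconds and at two, five and ten minutes. A rise beyond the reference would show that it is not a maximum.
2. Record total plastoquinone per cell to test for synthesis.
3. Report the reduced fraction of the total first, for samples and both references.
4. Add the scaled value as an index, retaining anything over 100%.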